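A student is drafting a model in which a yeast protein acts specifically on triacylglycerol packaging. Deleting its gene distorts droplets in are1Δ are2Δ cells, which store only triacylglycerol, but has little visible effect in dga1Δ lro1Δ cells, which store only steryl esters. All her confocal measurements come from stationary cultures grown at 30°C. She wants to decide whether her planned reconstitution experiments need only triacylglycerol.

**1. The usual approach is to compare the two backgrounds as grown, so why does that fail?**

The comparison is unequal. At 30°C, steryl ester droplets are so few and small that even seipin loss appears slight, whereas it is striking in triacylglycerol-only cells. Her reasoning would wrongly label seipin as triacylglycerol-specific too.

**2. What should she do before dropping steryl esters?**

She should culture the dga1Δ lro1Δ parent, her deletion and a matched ldb16Δ control for 24 hours at 37°C. This boosts steryl ester and droplet numbers, making seipin complex defects pronounced. She should start triplicates at OD600 0.1 in inositol-free synthetic medium with 2% glucose, retain a 30°C set, and confirm viable stationary cultures. She then compares counts per cell and distributions of about 1,500 diameters per genotype.

**3. Which outcome would guide the reconstitution?**

Abnormal droplets argue for including both lipids, although heat also changes membrane composition. Normal droplets support specificity only if the parent gained droplets and ldb16Δ was clearly defective. That support remains tentative, because other genes may respond differently to warming.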